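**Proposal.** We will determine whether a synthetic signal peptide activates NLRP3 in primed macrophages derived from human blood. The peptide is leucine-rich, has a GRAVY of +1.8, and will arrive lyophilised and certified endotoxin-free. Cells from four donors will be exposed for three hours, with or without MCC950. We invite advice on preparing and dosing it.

**Review.** Endotoxin would be most reviewers' objection, and the certificate answers it.

I am more interested in the pairing of a very greasy solute with professional phagocytes. Material that never dissolves lowers the effective dose, while its uptake can itself set off an inflammasome. An aqueous stock might therefore make this peptide appear both less potent and more dependent on NLRP3 than its dissolved form is.

Synthetic candidalysin can behave this way, probably because water leaves it largely as microparticles, and is better dissolved in neat DMSO and tested at around 1 µM or less. The literature is divided even there, so the applicants must check their own material.

I recommend putting the dry peptide into neat DMSO at 1 mM, then piloting 0.1–10 µM with LDH measurements and matched, tolerated 1% vehicle. Working dilutions should be viewed at 200× beside a soluble control peptide, and should show no microparticles. Only then should inhibition by 2 µM MCC950 be attributed to the peptide.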